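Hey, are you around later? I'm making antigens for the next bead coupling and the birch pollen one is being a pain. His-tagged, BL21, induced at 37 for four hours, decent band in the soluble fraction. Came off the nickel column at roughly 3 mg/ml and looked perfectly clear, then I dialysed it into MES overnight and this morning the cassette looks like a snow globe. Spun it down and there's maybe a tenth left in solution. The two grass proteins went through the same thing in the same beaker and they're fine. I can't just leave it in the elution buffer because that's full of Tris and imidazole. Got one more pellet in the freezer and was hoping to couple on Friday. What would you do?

I'd purify the last pellet the same way and put it into PBS at pH 7.4. My bet is isoelectric precipitation: if it's Bet v 1, its pI is around 5.5, a bit higher with the tag, so right in MES territory. Low salt and 3 mg/ml would make that worse.

- Check the supernatant first. At roughly 0.3 mg/ml, you may already have enough, since Luminex-type beads only need about 5 µg per million.
- Keep the new eluate cold, dilute below 1 mg/ml and add 1 to 2 mM EDTA, in case leached nickel is contributing.
- Desalt small aliquots into PBS and into MES with 150 mM NaCl. Leave overnight, spin and measure what's soluble. If only PBS works, it was pH. If both do, salt, concentration or nickel was the issue.
- Exchange the rest just before coupling, using two desalting passes to clear the Tris and imidazole. If both tests crash, try HEPES at pH 7.5 with 300 mM NaCl.

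Assuming EDC/sulfo-NHS chemistry, the protein never needs to see MES. Activate the beads at about pH 6, wash, then add the protein in PBS straight away for two hours. Check a small batch with a birch-positive serum. Friday still looks realistic.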